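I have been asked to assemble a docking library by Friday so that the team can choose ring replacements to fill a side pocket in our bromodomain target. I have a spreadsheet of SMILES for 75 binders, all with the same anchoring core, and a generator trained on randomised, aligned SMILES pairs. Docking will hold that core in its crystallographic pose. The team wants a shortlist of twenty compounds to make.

Docking can only rank what I generate, so I need intact anchors with varied rings. This generator probably copies the beginning of a string and rewrites the remainder. If my spreadsheet entries start at the side-pocket ring, I will get the opposite of what I need.

My priority is therefore to put the anchor first. I will permute atoms with RenumberAtoms, write with canonical=False, and check the anchor's substructure match against _smilesAtomOutputOrder. Starting on an anchor atom is insufficient, so for each binder I will keep a string that also finishes the anchor earliest.

Forcing those opening tokens may help a bit more, as long as the pocket-facing position remains free. Then I will sample a few thousand outputs per binder at temperature 1.2, dropping invalid ones.

The approach is only lightly tested. I will first try several binders both ways, checking anchor retention and the share of our other known Bemis–Murcko scaffolds recovered. If both improve, I will generate the full library, dock it and pick the twenty.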